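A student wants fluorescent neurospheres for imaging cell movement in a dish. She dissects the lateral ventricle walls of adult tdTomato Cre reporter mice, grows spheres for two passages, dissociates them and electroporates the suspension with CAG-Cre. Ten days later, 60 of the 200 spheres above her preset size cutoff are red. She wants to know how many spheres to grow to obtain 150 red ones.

Question 1: When does electroporation miss sphere-forming cells?

It misses them when plasmid is delivered from the ventricle of an adult mouse. That route mainly labels the ependymal layer, whose cells yield only tiny, transient clusters.

Question 2: Does that concern apply to her cultures?

No, because she electroporated dissociated sphere cells, giving the plasmid direct access to the relevant population. She can take her count at face value.

Question 3: How should she scale up?

Her labeled fraction is 60/200, or 0.30. She should keep her protocol and grow about 150/0.30 = 500 spheres.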